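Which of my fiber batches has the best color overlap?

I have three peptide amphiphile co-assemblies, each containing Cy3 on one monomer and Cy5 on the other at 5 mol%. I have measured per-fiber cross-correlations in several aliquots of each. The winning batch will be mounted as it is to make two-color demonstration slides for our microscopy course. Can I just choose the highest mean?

Fiber correlations describe the assembly with its dyes included, and moving those dyes between monomers can change the result. That matters when you want to infer how unlabeled peptides mix, which calls for both dye assignments and label-free measurements. Your slides, however, will hold the very material you measured, so any influence of the dyes belongs to the product. Go ahead and compare mean zero-shift normalized cross-correlations under matched imaging settings, with uncertainty estimated across aliquots. Take the highest, and favor the narrower distribution if the leaders are tied.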